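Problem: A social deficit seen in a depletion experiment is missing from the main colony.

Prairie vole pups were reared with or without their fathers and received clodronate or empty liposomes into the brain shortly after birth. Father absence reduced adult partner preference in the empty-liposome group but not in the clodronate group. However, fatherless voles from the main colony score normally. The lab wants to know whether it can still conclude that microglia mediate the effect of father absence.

Possible cause: Empty liposomes, anesthesia or injection may disturb newborn microglia, so clodronate could be preventing a deficit that requires this extra challenge. The idea is unproven and comes from sparse rat data.

Remedy: Run uninjected, saline, empty-liposome and clodronate groups concurrently in both family types. Calculate fatherless minus biparental means by treatment and sex, then compare these differences with confidence intervals. Impairment with empty liposomes alone points to the vehicle. Impairment in both injected controls, sparing uninjected voles, points to the procedure. Until then, restrict the conclusion to liposome-treated animals.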